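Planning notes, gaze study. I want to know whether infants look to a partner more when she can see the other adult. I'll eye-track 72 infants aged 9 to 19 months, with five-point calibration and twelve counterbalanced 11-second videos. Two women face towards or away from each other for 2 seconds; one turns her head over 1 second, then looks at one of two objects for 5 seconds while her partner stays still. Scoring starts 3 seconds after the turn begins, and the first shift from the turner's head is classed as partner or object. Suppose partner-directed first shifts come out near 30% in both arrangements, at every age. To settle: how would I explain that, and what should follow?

Before reading anything into infants' understanding, I would line up your scoring window with the event. The turn begins at 2 seconds and ends at 3, but scoring starts at 5, when the woman has already been looking at the object for 2 seconds. Infants who respond to a head turn commonly shift gaze during it or within roughly a second or two afterwards. Many of the first shifts you care about will therefore be over before you start counting.

What you score will often be a later shift, from an infant who has already looked at the partner or object and returned to the turner, or else a shift from an unusually slow responder. Infants who never return contribute nothing. Such later scanning between two faces and two objects could easily give about 30% partner looks in either arrangement. This would be minor if most infants stayed on the turner's head until 5 seconds, but that is unlikely once she has stopped moving. Older infants also tend to shift sooner, so the window could hide a developmental change too.

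It is also possible that 2 seconds is too brief for infants to register the arrangement. However, facing towards or away is a conspicuous cue, and the partner holds her pose throughout, so I would put this well behind the timing problem.

I would explain the flat 30% as most likely reflecting later scanning, and would not conclude that infants ignore whether the partner can see the other adult. Start scoring about 200 milliseconds after turn onset, require gaze on the turner's head at that point, and take the first departure. Check the timestamps against the actual videos, since the phases you describe cover only 8 of the 11 seconds. If you already have recordings, rescore them and plot departure latencies by age and arrangement. If the rates still match with the earlier window, you have a meaningful null for this display.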